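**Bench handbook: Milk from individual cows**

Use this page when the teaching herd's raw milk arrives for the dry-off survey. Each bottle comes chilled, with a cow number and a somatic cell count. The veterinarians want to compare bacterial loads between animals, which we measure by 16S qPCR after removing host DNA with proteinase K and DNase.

Spinning first and briefly treating the pellet with EDTA sacrifices roughly three- to fourfold in signal, however adequate the chelator looks on paper.

1. Mix 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE first, to disperse casein.
2. Collect cells at 13,000 × g for 20 minutes at 4 °C.
3. Confirm the pellet is unclotted, because casein probably impedes proteinase K.
4. Keep this order, because switching mimics load differences.

Evidence is limited, so verify the gain on one divided milk.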